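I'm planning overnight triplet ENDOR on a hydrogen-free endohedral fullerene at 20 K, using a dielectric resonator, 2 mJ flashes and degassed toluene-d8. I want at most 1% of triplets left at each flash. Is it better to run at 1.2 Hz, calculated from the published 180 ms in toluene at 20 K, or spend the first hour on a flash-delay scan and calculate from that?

Look at how little decay you have, and whether your number comes from the same matrix. Parallel decay paths sum, so with a slow enough emptying rate, even weak coupling to the neighbours sets part of the lifetime.

About a quarter of your 5.6 s⁻¹ can disappear on going to toluene-d8, probably because C–D vibrations absorb the energy less easily. At 1.2 Hz you would spend the night at about 3% carryover while believing it was 1%.

Do the scan. A deuterated glass can lengthen the lifetime by roughly a third even around a molecule without hydrogen. Pencil in 240 ms, flash at 0.5 Hz, and take delays out to 1.3 s. Fit the slow absorptive part after the polarization has died away, then use f ≤ 1/(τ ln 100). Expect to settle near 0.8 Hz.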